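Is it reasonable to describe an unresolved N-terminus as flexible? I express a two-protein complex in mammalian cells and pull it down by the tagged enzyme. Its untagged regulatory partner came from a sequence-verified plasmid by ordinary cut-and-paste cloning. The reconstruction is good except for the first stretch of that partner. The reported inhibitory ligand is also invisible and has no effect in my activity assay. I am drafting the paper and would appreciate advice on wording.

Hold off on "flexible" until you know those residues are present. Even a short piece of old plasmid ahead of a correct gene may make a truncated protein predominate. It can purify and reconstruct beautifully while lacking the segment needed for inhibition.

Check for an early in-frame methionine, counting 0.11 kDa for each preceding residue. Remove inherited upstream bases by amplifying with a primer carrying just a clamp, cloning site, Kozak element and the gene's beginning. Do not change residue two or tag that end. In parallel, make a version starting at the internal methionine, and sequence both from promoter through downstream junction.

Compare old, new and deliberately shortened complexes on a gel separating 1–2 kDa differences. You want a single band above the shortened one. Use mass spectrometry if you see a doublet or comigration. Next, measure specific activity and ligand dose response alongside enzyme alone. If your "intact" sample resembles both controls, keep investigating the construct.

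This precaution rests on limited evidence, and many leaders cause no trouble. An intact terminus can also be unresolved, but the map alone cannot tell you which you have.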